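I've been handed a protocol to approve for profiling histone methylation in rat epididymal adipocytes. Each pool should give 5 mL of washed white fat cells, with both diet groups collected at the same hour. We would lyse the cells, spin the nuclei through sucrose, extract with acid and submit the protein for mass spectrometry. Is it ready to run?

Daily rhythms in chromatin marks shouldn't confound the diets, since collection times match.

What stops me is that we fractionate a small sample without asking whether it needs fractionating. Product escapes into every discarded layer, and if the main contaminant would separate by itself later, we gain little in return.

Our main contaminant is oil, which floats on acid. In human subcutaneous adipocytes, omitting nuclear isolation can double or triple the protein recovered while leaving it about 60–70% histone. Nobody knows why the nuclear route does badly, and the evidence is narrow, so for rats I have only a suspicion. Still, these cells are also mostly fat, and we could end up using extra animals to replace histones we'd thrown away.

Before approving, I'll split one pool. Half follows the draft. Half gets homogenized whole in an equal volume of 0.33 M sulfuric acid and spun at 250 × g for 10 minutes. I'll discard only the oil, rotate the rest for 2 hours at 4°C, and clear it at 100,000 × g for an hour. Then I'll compare purity by Coomassie and blot H3 and H2B against whole cells, loading equal cell equivalents. If direct extraction recovers more at usable purity, the nuclear step goes.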